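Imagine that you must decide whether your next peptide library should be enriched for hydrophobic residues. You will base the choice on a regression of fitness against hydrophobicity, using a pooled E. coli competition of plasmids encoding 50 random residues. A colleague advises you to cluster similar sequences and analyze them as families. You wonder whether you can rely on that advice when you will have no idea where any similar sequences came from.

Yes, you can rely on it. Clustering is appropriate whatever produced the relatives, and treating families as your units stops you from counting shared evidence as many independent observations. It will not tell you their origin, and your decision doesn't require that.

Think about what is at stake. Relatives can survive filtering in every replicate, and one family can be about a fifth of your table. If it happens to be hydrophobic and fit, an ordinary regression could persuade you to redesign a whole library around one peptide.

So count mismatched residues between sequences, flanks and all, and cluster by single linkage. Explore cutoffs from 6 to 29, and take one where membership is steady. Write down how many sequences and how many families you have. Then fit your regression with family as a random effect. Fit it again using only each family's most precisely measured member, which may cost some power.

If both fits support a benefit from hydrophobicity, go ahead with the enriched library. If the trend appears only when every sequence counts separately, keep your present composition.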